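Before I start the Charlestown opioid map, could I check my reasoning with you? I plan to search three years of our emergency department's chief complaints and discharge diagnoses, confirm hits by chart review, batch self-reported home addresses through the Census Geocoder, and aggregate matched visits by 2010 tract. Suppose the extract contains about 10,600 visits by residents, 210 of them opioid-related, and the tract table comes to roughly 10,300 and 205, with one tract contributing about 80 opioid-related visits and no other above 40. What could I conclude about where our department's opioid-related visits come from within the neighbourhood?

Your table counts visits that were documented as opioid-related and carried a matchable home address. Chart review deals with false hits, and missed cases would have to be heavily concentrated in another tract to overturn a twofold lead.

Geocoding could hide a cluster if unstable housing or awkward addresses caused selective failures. But you retain about 97% of all visits and 98% of opioid-related ones. Only five are missing, and putting all five in the runner-up tract gives at most 45 against 80. People with no local address may never have entered the resident extract, so your conclusion covers recorded residents only.

The same peak could also appear without any raised individual risk. If opioid visits were a uniform 2% of attendances, a tract supplying about 4,000 of your 10,300 visits would yield 80. Frequent attenders or a residential programme could contribute too. These would explain why the tract leads, while its visits would still count as coming from there. Your all-visit totals and a count of distinct patients and addresses will help distinguish them.

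You can conclude that one tract is the largest source of your department's identified opioid-related visits by Charlestown residents, supplying about 39% (80 of 205) and at least twice as many as any other, and that geocoding losses cannot explain this. Describe it as visits by reported home tract, since it does not establish higher per-resident risk or where the drug use occurred.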